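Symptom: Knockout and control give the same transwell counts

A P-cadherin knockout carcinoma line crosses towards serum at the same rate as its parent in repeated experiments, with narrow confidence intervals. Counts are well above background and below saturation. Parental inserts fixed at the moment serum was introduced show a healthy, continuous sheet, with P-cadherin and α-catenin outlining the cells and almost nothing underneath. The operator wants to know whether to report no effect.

Junctions can restrain migration only if they exist when the gradient begins. Sparse or newly dissociated controls lack them and can match a knockout, which calls for dense seeding and starvation on the insert before adding attractant. Here, the starting images show that the controls already had junctions, so that explanation does not apply. Accept the result. Divide knockout by parental counts within each experiment, give the confidence interval and include the images. Report that P-cadherin loss did not detectably change migration in this line under these conditions.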